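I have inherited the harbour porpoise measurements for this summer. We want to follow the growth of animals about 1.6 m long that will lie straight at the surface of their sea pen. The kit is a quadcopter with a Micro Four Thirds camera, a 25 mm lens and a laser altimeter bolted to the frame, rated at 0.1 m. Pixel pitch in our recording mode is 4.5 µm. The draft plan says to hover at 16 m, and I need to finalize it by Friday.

What will actually limit these lengths? I multiply pixel count by pixel pitch and height, then divide by focal length, so a height that is 2% wrong makes the porpoise 2% wrong, however crisp it looks. The rating leaves out tilt and bad returns from water. I should budget for 0.3–0.4 m, which is about 2% of 16 m but under 1% of 45 m. For a straight animal photographed low, that outweighs both posture and marking.

I'll pencil in 45 m and refine it.

First, I'll photograph a measured, porpoise-sized float at 16, 25, 35, 45 and 50 m. I need separate hovers, since frames from one hover can share a height error. I'll calibrate the lens, correct the fixed laser for tilt and smooth spurious readings out of its log.

Next, I'll calculate the mean and standard deviation of relative error at each height, and mark images repeatedly to get my marking error, k, in pixels.

Then I'll fit CV² = (s/H)² + (kpH/(fL))² + c² to estimate effective height error s and height-independent variation c. CV is relative standard deviation, H is height, p is pixel pitch, f is focal length and L is target length, with all lengths in metres.

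The working height is √(Lfs/(kp)), kept within what is permitted and tested. If k is 2 and s is 0.35 m, that comes to 39 m, whereas the rating would send me to 21 m. I would expect about half the scatter of the draft plan, with little change in average error.

Finally, I'll check bias and spread on new flights and make sure the snout and fluke notch are still visible. My starting value for s is only inferred from a few dolphins, so our own fit takes priority. I won't promise the same gain for porpoises arching as they surface.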